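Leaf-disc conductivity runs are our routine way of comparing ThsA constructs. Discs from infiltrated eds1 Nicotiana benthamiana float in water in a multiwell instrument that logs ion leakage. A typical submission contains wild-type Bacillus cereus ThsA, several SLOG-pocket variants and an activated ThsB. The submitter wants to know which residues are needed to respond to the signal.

1. Give every variant and wild type their own producer-free wells. The SLOG domain apparently inhibits the NADase too, so pocket mutants can kill unaided. With ThsB present, that leakage would look like normal sensing.
2. Include N112A, empty vector and constitutive SARM1, because these define inactive enzyme, background and strong leakage.
3. Add pairings with active and catalytically dead ThsB to isolate the signal's contribution. Infiltrate at OD600 0.4 each, topping up to 0.8 with empty vector. Dilute ThsB until it causes neither depletion nor death alone.
4. Take spare discs at about 40 hours for NAD+ and immunoblots, because conductivity misses nonlethal depletion and expression differences.
5. Log leakage from day three and inspect leaves on days five to six, since death lags behind depletion.
6. Mark variants that deplete more than unstimulated wild type at similar abundance, without ThsB, as autoactive. Reserve "signal-blind" for those with neither raised basal activity nor a ThsB response. Rerun saturated samples at lower expression, since saturation hides responses.
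7. Revalidate new orthologs or hosts, because this guidance rests on one enzyme in one species.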